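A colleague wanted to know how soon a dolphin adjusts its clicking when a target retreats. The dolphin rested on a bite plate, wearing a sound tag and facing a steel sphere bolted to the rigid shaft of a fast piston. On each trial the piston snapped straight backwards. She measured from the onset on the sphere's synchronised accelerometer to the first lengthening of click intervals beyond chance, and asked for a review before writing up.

Her timing is sound. Accelerometer onset comes too early when a target is pulled by a slack line, because the sensor registers tightening and rotation that scarcely affect the echo. In that case, time zero belongs at the point in the animal's echogram where range turns from falling to rising. This sphere is bolted to a rigid shaft, so it has no slack to take up and cannot swivel. Its range from the stationary dolphin starts growing as soon as it accelerates. She should keep accelerometer onset and report the latencies as calculated.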